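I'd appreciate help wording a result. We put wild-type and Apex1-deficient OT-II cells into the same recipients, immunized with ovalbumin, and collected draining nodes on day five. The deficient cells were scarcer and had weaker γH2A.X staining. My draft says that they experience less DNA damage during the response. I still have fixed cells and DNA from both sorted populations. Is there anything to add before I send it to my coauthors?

Hold that sentence, because your dim cells probably carry more lesions. In responding T cells, γH2A.X reflects ongoing replication and repair signaling, so wild type should be brighter. Removing Apex1 reduces division and leaves abasic sites uncut, where this stain can miss them.

Assay equal amounts of your saved DNA with an aldehyde-reactive probe, and stain the fixed cells for cleaved caspase-3. If both are higher in the mutants, report failed repair with reduced signaling. Other groups have had mixed results, so let these checks settle your wording.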